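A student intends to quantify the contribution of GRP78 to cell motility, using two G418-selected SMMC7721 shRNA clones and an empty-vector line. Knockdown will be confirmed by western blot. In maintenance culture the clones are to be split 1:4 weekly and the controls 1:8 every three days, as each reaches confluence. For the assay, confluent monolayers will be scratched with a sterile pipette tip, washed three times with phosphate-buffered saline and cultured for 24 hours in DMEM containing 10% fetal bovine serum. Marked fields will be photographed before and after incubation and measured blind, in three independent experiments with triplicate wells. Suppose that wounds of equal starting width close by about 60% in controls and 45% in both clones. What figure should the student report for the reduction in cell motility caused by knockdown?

The tempting calculation is (60 − 45)/60, or 25%. But a scratch fills through both movement and division, so I need to know whether these lines grow at similar rates.

The splitting schedule tells me they don't. Controls split 1:8 every three days complete three doublings in that time, or one every 24 hours. Clones split 1:4 weekly complete two doublings in seven days, or one every 84 hours. These are rough estimates, since they include lag and plating losses, but over a 24-hour assay they imply up to a twofold increase in controls against only about 1.2-fold in the clones.

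Is that enough to matter? Crowding will slow division within the monolayer, but cells near the scratch have free space, 10% serum and nothing to arrest them. The difference to explain is just 15 percentage points. If the wound is, say, 600 µm wide, that is 45 µm per edge, or about two or three cell widths. Extra division in the rows behind the control edge could plausibly supply much or all of that. Agreement between the clones doesn't help, because both grow slowly. Nor can I simply divide closure by the growth factor, since extra cells don't translate proportionally into covered area.

So I wouldn't report any figure for motility from this experiment. The student can say that knockdown clones showed 25% less wound closure at 24 hours (45% versus 60%) and also grew roughly 3.5 times more slowly. The true motility defect could be considerably smaller, or zero. To measure it, I'd repeat the assay with division blocked in all lines, using a mitomycin C pretreatment titrated to preserve viability, and confirm the arrest by EdU labelling or cell counts. Time-lapse tracking of individual non-dividing cells would give a direct figure for speed.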